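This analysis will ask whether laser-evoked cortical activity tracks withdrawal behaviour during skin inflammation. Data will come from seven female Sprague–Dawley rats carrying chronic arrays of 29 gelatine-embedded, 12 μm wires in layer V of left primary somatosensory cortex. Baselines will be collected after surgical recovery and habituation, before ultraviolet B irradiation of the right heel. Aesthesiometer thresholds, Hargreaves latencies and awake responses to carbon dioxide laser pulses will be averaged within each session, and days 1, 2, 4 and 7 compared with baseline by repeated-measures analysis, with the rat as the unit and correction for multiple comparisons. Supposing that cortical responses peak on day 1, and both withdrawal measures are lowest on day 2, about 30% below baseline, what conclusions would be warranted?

Layer V wires record the cortical response to input from the opposite hind paw, whereas withdrawal is organised largely in the spinal cord under descending control. Both receive input from the inflamed skin, but they need not change together.

Because every comparison is with an earlier baseline, we should consider whether changing electrode performance could create the cortical peak. Fine wires provoke little tissue reaction, the gelatine dissolves soon after implantation, and baselines follow recovery. Any remaining drift should be gradual or vary between wires. It is very unlikely to produce a rise shared across rats one day after irradiation that then recedes, so we will read the peak as a physiological response.

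Provided the corrected comparisons support the changes, we will conclude that irradiation was followed by mechanical and heat hypersensitivity, greatest on day 2 at about 30% below baseline, and by enhanced cortical responses, greatest on day 1. The cortical response would therefore be easing while withdrawal sensitivity was still increasing. We will report each rat's change from day 1 to day 2 on all three measures, with confidence intervals, to show how firmly seven animals establish that ordering.

The warranted reading is that both readouts register the inflammation, but cortical activity peaks earlier and does not simply track withdrawal. That would support treating them as complementary measures of nociception, without establishing which better represents the pain the animal feels.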